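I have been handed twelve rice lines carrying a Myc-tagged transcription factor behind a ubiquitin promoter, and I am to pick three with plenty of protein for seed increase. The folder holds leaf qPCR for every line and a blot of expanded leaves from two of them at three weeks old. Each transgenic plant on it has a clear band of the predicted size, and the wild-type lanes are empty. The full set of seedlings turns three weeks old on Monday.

My first decision is what to harvest. A constitutive promoter supplies transcript widely, but a regulatory protein can be degraded so efficiently in leaves that a good line looks blank. If I had abundant leaf transcript and no band, I would sample wherever the native gene is most active and test living leaf cells with MG132.

The blot in the folder settles this. The same fusion is readily detected in ordinary expanded leaves, at the age I will be sampling, and the empty wild-type lanes tell me the band comes from the transgene. Leaves will do, and clipping them keeps the plants alive for seed.

On Monday I will take the same portion of the youngest fully expanded leaf from several transgene-positive plants per line and freeze it immediately. I will load equal total protein, include wild type, and put one previously positive line on every gel as a reference. Then I will probe for Myc, normalize unsaturated bands to a total protein stain, and keep the three lines with consistently strong signals.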